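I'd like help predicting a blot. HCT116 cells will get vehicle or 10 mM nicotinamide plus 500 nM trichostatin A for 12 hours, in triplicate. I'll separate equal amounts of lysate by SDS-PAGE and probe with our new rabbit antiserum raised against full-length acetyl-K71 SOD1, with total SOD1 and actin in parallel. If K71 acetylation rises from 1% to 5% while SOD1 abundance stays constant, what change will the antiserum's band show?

Let's start with what makes the band: every antibody in the serum that binds something at the position of SOD1. The rabbit saw a whole protein of about 153 residues, with the acetyl group marking just one. Some antibodies may require acetyl-K71, but most will probably recognise other parts of SOD1, and no depletion or affinity purification is described. If we loaded SOD1 with no acetylation at all, we would still expect a strong band.

Now we can size that up. Suppose every SOD1 molecule gives one unit of signal through shared epitopes, and an acetylated molecule gives one extra unit, which is generous for a single site. Per 100 molecules, we go from 101 units to 105, a rise of about 4%. Even with ten extra units, we go from 110 to 150, or about 1.4-fold. To approach fivefold, the serum would have to prefer the acetylated form by many hundredfold or more, because unmodified SOD1 outnumbers it 99 to 1 at baseline. That is very unlikely for crude serum raised against the full protein.

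We might also pick up antibodies that recognise acetyl-lysine more generally. Trichostatin A strongly increases histone acetylation, and histone H3 runs near SOD1, so any increase in that region would need checking before we assigned it to K71.

We should therefore predict an essentially unchanged band that tracks total SOD1, even though K71 acetylation has risen fivefold. To see that rise, we would deplete the serum against unmodified SOD1, purify it on an acetyl-K71 peptide, and test it against defined mixtures containing 0%, 1% and 5% acetylated protein, with SOD1-depleted or K71R material as a cellular control. Targeted mass spectrometry would be the alternative.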